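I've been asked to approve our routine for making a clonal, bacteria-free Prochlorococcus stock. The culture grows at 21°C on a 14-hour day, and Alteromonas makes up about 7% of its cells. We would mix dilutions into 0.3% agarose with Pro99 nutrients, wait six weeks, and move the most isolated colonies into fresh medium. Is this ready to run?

The routine treats distance between visible colonies as evidence of separation. That holds only if everything stays where it lands. A gel loose enough for swimming probably lets unwanted cells reach colonies that look solitary. Yet diluting those cells away can deprive the wanted ones of chemical support.

Our Alteromonas can swim, and may also be sustaining the Prochlorococcus. I could therefore spend six weeks selecting the very colonies that have company.

I'll revise the plan to keep living helpers behind a membrane. The agarose gets Pro99, 1 mM fresh sulfite and 6 mM bicarbonate, then 100,000 helpers per mL once it cools to 35°C. Just before spotting, I'll lay a 0.2 µm polyethersulfone filter on the set gel. Drops of 10 µL, averaging 5, 2.5 or 1.25 cells, must then dry completely in the hood for 30–60 minutes, since contaminants can swim in any remaining liquid.

After four to six weeks, I'll check that colony counts match the input, as support for single-cell origin, then pick from the most dilute spots and screen with marine broth and SYBR staining.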